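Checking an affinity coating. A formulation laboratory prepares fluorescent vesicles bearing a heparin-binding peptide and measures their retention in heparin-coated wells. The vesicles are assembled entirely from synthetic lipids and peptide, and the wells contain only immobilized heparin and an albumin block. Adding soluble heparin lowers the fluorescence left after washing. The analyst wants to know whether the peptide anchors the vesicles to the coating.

With cells and cell-derived vesicles, such competition needs caution. Their native heparan sulfate may obstruct attachment despite inhibition by heparin, and in fibroblasts its removal can increase binding about twofold. Findings differ between laboratories, so anyone studying a biological pairing should check it by digestion, allowing for a large increase.

In this example, however, neither surface carries native heparan sulfate, and the competitor is the same substance as the immobilized target. The conventional competition assay therefore answers the question.

Add equal amounts of vesicles to coated wells across a series of soluble heparin concentrations. Include peptide-free vesicles and wells with albumin alone. Set the reader's gain so that uncompeted wells lie comfortably within its linear range, and wash all wells identically. Calculate the fraction retained as (sample − blank)/(uncompeted − blank), using the albumin wells as the blank.

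If retention requires both peptide and coating, and falls as competitor increases, conclude that the peptide anchors the vesicles to heparin. No enzyme treatment is needed.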